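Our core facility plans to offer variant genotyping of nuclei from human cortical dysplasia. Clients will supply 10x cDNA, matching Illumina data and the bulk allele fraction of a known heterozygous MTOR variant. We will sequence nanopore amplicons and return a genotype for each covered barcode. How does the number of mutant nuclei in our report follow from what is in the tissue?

Each carrier has one mutant copy out of two, so a bulk allele fraction VAF implies a carrier fraction of 2 × VAF. With equal allele expression, each molecule captured from a carrier has a one-half chance of being reference. A carrier with n UMIs at the site therefore shows the variant with probability 1 − 0.5^n. Averaging over genotyped nuclei gives:

Expected mutant fraction ≈ 2 × VAF × mean(1 − 0.5^n).

Barcode matching and consensus can exceed this roughly two- to tenfold, for reasons still unsettled. Every report should therefore show observed and expected fractions twice: for barcode-matched calls, and for strict calls whose UMIs also occur in the Illumina MTOR data.

If both agree with expectation, release them. If either is severalfold higher, start by demanding more read and UMI support. High strict calls also warrant a fresh VAF measurement and a verified variant-free run. Microglia cannot stand in for that control, as their carrier status is disputed.

Advise clients to identify carrier types from strict calls and to examine DNA before dropping mutant microglia that remain.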